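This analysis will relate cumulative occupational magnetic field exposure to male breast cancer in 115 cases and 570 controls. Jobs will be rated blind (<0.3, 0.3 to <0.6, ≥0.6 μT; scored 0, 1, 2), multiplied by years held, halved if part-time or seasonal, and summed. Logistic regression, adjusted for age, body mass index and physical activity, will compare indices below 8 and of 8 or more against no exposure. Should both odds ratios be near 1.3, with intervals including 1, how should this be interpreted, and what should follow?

The 0, 1, 2 scores are arbitrary, and the open-ended top band may deserve more than twice the weight of the middle one. However, heavier weighting would leave the unexposed reference unchanged and only move men between the two exposed groups. Four full-time years in the top band already reach an index of 8, so men with sustained intense exposure are already in the upper group. Doubling that band's score would move only men with brief spells in it. With both groups near 1.3, this is unlikely to uncover a gradient, and the overall odds ratio for any exposure would stay the same.

The result will therefore be read as showing no clear association and no evidence of a dose-response relationship. With 115 cases, each interval might run from roughly 0.7 to 2.3, so a modest increase in risk would remain possible. We will report both estimates with their intervals and counts, retain the planned scoring, and offer the data for pooling with other studies to gain precision.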